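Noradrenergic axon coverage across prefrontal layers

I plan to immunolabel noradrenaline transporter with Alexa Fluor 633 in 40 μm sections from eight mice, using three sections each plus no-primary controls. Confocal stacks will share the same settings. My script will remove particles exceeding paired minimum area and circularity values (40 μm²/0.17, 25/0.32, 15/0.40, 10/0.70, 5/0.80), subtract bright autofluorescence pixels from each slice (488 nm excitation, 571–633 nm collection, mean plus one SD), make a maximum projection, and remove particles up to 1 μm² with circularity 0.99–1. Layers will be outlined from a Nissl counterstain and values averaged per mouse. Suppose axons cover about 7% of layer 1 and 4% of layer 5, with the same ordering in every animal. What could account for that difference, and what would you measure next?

For clean-up to create this gap, it would have to remove over 40% more of the axon signal in layer 5 than in layer 1. Your shape filters are unlikely to do that. A fibre 0.5 μm wide and 20 μm long has an area of 10 μm² but a circularity near 0.08, far below your cut-offs. Isolated varicosities and end-on profiles may be lost, but they should contribute little projected area.

The autofluorescence mask could be more layer-dependent, because lipofuscin accumulates in cell bodies. However, Alexa Fluor 633 is barely excited at 488 nm, so the mask won't track axons. A mean-plus-one-SD threshold selects roughly a sixth of pixels for normally distributed background, often fewer with bright granules, and much of that lies in somata. Provided your Nissl dye doesn't appear in that channel, the differential loss should be small.

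Cell bodies also leave less neuropil in layer 5, but occupying roughly 10–20% of the volume would only reduce 7% to around 6%.

The likeliest explanation is therefore a real, denser noradrenergic plexus in layer 1, consistent with the tangential fibres running among apical dendritic tufts. Projected coverage combines length, calibre, orientation and transporter staining, so I'd next trace axon length per tissue volume in a subset of raw stacks of equal depth, with varicosities per unit length and fibre thickness. That would separate more axon from thicker or more beaded axon, and check the script at the same time. I'd expect length density to remain higher in layer 1.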